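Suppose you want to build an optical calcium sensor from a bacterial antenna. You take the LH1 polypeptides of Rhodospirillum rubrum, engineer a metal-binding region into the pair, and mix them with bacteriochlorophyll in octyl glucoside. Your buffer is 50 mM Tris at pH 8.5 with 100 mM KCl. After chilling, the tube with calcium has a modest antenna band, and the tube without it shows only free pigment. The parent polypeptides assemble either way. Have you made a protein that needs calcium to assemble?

Look at that 100 mM KCl. Ionic strength is I = ½Σcz², summed over each ion's molar concentration and charge, and here it comes to about 0.115 M. A barely stable engineered antenna can lose all detectable calcium-free assembly at half that, so a mere helper looks essential. The sturdy parent can tolerate the salt and give you no warning. Nor will the traditional 50 mM phosphate help, since it is near 0.12 M and precipitates calcium.

So ask the question again near 0.02 M. Weigh out 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, and neither add salt nor titrate. Dilute the detergent from 0.9% toward 0.64% until the B820 subunit band is strongest. Divide the sample, give one portion 5 mM CaCl₂, chill both to 4 °C, and compare complex with free pigment.

If both assemble and calcium raises the yield, call it enhancement, and state the factor and ionic strength. Evidence for this salt effect is thin, so add salt back gradually to find your own sensor's limit.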